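**When replicates share an artifact**

Anyone measuring plant metabolites would expect agreement between extractions to mean a trustworthy result. But every unbuffered extraction converts some arogenate into phenylalanine. Plants that store this precursor read high each time, exaggerating their difference from plants that store little.

Repeating an oxygenase assay is no safer. Supplementary iron can turn the enzyme's peroxide product into an isomer, probably by cutting its oxygen–oxygen bond. In both settings, handling transforms a susceptible molecule, and repetition faithfully repeats the transformation.

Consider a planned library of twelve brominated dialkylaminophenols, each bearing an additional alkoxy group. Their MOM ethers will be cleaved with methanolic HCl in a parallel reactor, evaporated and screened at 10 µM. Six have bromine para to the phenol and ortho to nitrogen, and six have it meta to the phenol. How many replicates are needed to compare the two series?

The shared acid treatment corresponds to the extraction, and the para series to the precursor-rich plants. Those wells may contain less of the intended compound, together with relatives of unknown activity. Replication would then sharpen a difference wrongly credited to bromine's position.

Settle composition before choosing a number. With the para arrangement, HCl can replace bromine with chlorine as well as remove it, probably through reversible bromination. How far this extends across a library is uncertain, so check each crude by LC-MS for ions 44 and 78 units below its ⁷⁹Br ion. Trial HBr on a small scale, slowly adding 4 equivalents of acetyl bromide in dry methanol at −60 °C. Stir for 30 minutes cold and about 12 hours at room temperature, then evaporate. Base the replicate count on pilot assays of verified hydrobromides.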